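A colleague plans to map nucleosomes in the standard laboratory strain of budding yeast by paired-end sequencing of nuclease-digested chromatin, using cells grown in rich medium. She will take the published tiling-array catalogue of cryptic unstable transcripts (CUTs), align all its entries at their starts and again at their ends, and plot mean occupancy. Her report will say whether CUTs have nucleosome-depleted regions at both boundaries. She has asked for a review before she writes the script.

The full catalogue is adequate for the 5′ plot, but it will mislead her at the 3′ end. Its mild dip there comes mainly from about a fifth of the entries, which RNA-seq of cells lacking the exosome subunit Rrp6 does not recover. As a group, these have comparable wild-type expression but gain little stability in the mutant. She should retest the list first.

1. Obtain replicated, strand-specific wild-type and rrp6Δ RNA-seq, such as the S288c data in GSE74028.
2. Normalise coverage per ten million mapped reads, average replicates, and calculate (rrp6Δ + 1)/(wild type + 1) at each nucleotide.
3. Segment the ratio with a hidden Markov model, using one background state and nine identical, sequential CUT states aimed at roughly twofold elevation or more.
4. Remove calls due to snRNAs, snoRNAs, rRNAs or genotype differences, and any entries overlapping them.
5. Merge same-strand calls within 450 bp. Drop those under 100 nucleotides or with mean mutant coverage in the lowest third of nonzero values.
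6. Confirm an entry when a call overlaps it by at least 25% of either length.
7. Plot confirmed and unconfirmed entries separately in 500 bp windows around each end. This is the step that reveals who carries the dip.
8. Compare the groups' coverage and fold change, then replot with independently mapped 3′ ends and without entries near gene ends.

If her plots follow this pattern, she can safely write, "Confirmed CUTs show 5′ depletion but no well-defined 3′ depletion. The catalogue's dip comes mainly from unconfirmed entries, many of which are probably misclassified." Calling all those entries false would go too far, since RNA-seq misses some transcripts. So would attributing the flat profile to Nrd1-Nab3-Sen1 termination, when scattered ends could be smearing a real dip.

She should base the figure on confirmed entries and show the rest separately.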